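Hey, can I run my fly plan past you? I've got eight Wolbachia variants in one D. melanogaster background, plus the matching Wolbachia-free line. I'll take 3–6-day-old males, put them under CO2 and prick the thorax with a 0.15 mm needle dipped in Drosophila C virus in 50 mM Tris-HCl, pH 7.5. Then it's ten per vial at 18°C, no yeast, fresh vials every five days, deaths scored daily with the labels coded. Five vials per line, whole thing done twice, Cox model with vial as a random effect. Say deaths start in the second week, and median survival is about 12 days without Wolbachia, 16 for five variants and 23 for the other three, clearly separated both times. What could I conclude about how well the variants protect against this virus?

Survival after pricking could reflect wounding or ordinary lifespan as well as viral disease. Injury and CO2, however, kill mainly within the first day or two, whereas these deaths begin in the second week, consistent with Drosophila C virus at 18°C. Some Wolbachia variants shorten life, but males at this temperature normally live for a couple of months or more. Background mortality would have to be heavy within three weeks to distort the ranking, which is unlikely. Buffer-pricked controls would confirm this.

Needle dose also varies between flies, but it would have to differ systematically between lines, in the same way twice, to produce these groups. With about 100 flies per line and a shared genetic background, that is implausible.

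The supported conclusion is that all eight variants protect against lethal infection, in two tiers. Five extend median survival by about 4 days, or a third, and three extend it by about 11 days, nearly doubling it. The Cox model can give hazard ratios against the Wolbachia-free line and test the contrast between tiers. This applies to males at this dose, route and temperature. Viral titres would be needed to tell whether protection reflects less virus or better tolerance.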